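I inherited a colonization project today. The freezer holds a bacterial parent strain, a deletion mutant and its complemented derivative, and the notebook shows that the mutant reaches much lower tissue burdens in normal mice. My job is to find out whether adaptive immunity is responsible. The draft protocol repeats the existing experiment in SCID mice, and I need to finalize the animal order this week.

What would I conclude if the strains came out equal? Very little, because our dose was chosen in mice with intact defenses. In SCID mice it could let a poor colonizer catch up, and I would wrongly credit the gene with immune evasion.

So my order needs to cover a pilot with both strains at the current dose and a tenfold dilution, at minimum. Even that step could turn an apparent tie into a gap of more than a log. Evidence for this effect is limited, and a ceiling on burden is only the likely explanation, so I must find our own working range.

I want a dose where the parent takes reliably, sits comfortably above detection and outgrows the mutant. I will then confirm with roughly ten fresh animals per group, including the complemented strain.

A confirmed gap would mean the gene matters even without adaptive immunity, though it might help against that too. If nothing separates the strains, I will state the range tested. Every dose goes in the report.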